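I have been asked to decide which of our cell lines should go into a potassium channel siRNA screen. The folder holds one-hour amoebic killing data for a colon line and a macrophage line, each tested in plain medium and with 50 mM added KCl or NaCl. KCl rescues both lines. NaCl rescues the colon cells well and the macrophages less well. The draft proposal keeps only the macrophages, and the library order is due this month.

A quick decision could discard a colon line whose death really does depend on potassium. NaCl can block most amoebic killing at 50 mM, and two salts near maximal protection look alike even when their potencies differ severalfold. I cannot rank these lines from that dose.

I need half-inhibitory concentrations (IC50s). For each line, I will dilute KCl, NaCl and choline chloride by halves from 50 to roughly 1.5 mM, with potassium sulfate matched for potassium. Both controls stay, because the stronger one may differ between lines. After removing each salt's spontaneous release and dropping harmful doses, I will scale to killing in plain medium and fit sigmoids with free lower plateaus.

A line qualifies if its control-to-KCl IC50 ratios are convincingly above one and the two potassium salts behave alike. If the intervals are wide, I will repeat the plates. Any salt benchmark in the screen should sit near √(KCl IC50 × strongest control IC50), provided the curves have similar shapes.

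The salts could still be acting on the amoebae, so the knockdowns will have to establish the host's role.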